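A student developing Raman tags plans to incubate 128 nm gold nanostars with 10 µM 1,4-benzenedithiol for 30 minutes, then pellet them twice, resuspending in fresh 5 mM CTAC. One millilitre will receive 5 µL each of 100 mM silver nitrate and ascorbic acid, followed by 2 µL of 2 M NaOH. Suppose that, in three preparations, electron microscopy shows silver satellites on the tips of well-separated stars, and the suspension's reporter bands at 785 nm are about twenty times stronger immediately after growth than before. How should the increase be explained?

Let's start with what the spectrometer sees. The band intensity depends on how many reporter molecules are illuminated and, very steeply, on the local field around them. We added no reporter during growth and changed the volume by only about one percent, so a twentyfold gain points mainly to stronger enhancement. Benzenedithiol can bind gold through one sulfur and silver through the other, placing it in a very narrow junction beneath each satellite.

Now suppose the satellites contributed nothing. Could free silver particles supply the signal? Silver at about 0.5 mM with alkaline ascorbate could certainly nucleate some. However, they would need both reporter and strong hot spots. If each wash leaves a few percent of the liquid, dissolved reporter falls to roughly tens of nanomolar or less, and the remainder is firmly bound to gold. Small, isolated silver particles also resonate near 400 nm and enhance weakly at 785 nm. They would have to outshine the already bright stars about nineteenfold with very little reporter, which is implausible.

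Could we instead be seeing aggregated stars? Junctions between stars can produce large gains, and a dithiol can bridge particles. But the CTAC is replenished, little electrolyte is added, and microscopy shows separated stars in all three preparations. Drying tends to create clusters, so their absence argues against enough aggregation to explain the result.

We should therefore attribute the increase mainly to the silver satellites, which create intense fields in the reporter-containing gold–silver gaps at the tips. A shifted plasmon resonance and charge transfer through the second thiol may contribute, although these measurements don't separate them. The twentyfold figure is the suspension's average gain over the original stars at 785 nm, and the gain for molecules actually inside the gaps is probably larger.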